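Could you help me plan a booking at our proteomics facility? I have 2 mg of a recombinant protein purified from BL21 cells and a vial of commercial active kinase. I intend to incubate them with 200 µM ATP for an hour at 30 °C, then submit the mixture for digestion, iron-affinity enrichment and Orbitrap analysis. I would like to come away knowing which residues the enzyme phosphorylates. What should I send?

Send at least six samples from the same protein batch: three with kinase and ATP, and three with ATP only. Protein from bacteria can show phosphosites without your enzyme, sometimes around half of those found, and good search scores will not distinguish them. They surface intermittently, so one control is insufficient. Findings vary among labs, and these tubes will show whether yours has the problem.

Ask the facility to spike in β-casein before digestion, treat everything identically and run the kinase-free samples first. Request detection counts for each site, plus spike-normalised peak areas from every run, including runs lacking an identification.

Accept sites that recur with kinase and are missing from controls. For sites present in both, require an increase clearly beyond replicate scatter. Leave unchanged sites unassigned, and show both conditions in your report.

Confirm the residues you care most about by comparing radiolabel uptake in wild-type and alanine-mutant protein, alongside each of substrate and kinase alone. Look at coverage too, because an unobserved region may still contain a target.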